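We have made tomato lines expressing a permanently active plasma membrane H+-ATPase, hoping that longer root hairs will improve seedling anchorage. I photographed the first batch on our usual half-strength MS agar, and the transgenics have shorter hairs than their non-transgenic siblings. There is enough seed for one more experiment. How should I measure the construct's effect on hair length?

Split the remaining seed between medium containing 10 mM MES and medium containing the customary 0.5 g/L, with every genotype on both. The customary amount is only about 2.5 mM. A strongly pumping root can acidify such agar until its own hairs stop prematurely, so repeating the original test could make you discard a line capable of longer hairs.

For the stronger plates, use 1.95 g anhydrous MES per litre, counting any in your salt mix. Titrate both media to pH 5.7 with KOH and balance the extra potassium if you can. Image equally old roots, measure a few hundred hairs per combination, and treat seedlings or plates as replicates. Test whether the transgenic-minus-sibling difference changes with buffer. A shift from negative to zero or positive points to acidification.

This advice comes from Arabidopsis, and 10 mM is only a starting point for tomato. Grow control seedlings at pH values from 5.7 to 5.0 to check their acid sensitivity, and confirm that they grow normally with the extra MES.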